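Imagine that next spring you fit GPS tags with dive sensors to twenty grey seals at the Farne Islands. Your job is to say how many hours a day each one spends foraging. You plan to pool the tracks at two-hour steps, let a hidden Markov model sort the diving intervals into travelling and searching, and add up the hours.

These data begin as positions caught whenever a seal surfaces. We turn them into regular steps and turns, and the model must squeeze every step into one of the states we supply. Supply just two, and in-between movement has no home. Some slow, twisting swimming ends up as travel.

Give the model a second search state and you should expect about a tenth more search. Could you just multiply by 1.1? No, because one grey seal hardly changes while another gains about a quarter.

So fit the pooled tracks twice. Your second fit has focused search, broad search and transit, running from short, crooked steps to long, straight ones. For each seal, multiply its share of time in search by 24 under each fit, then map the intervals that swapped labels. Resting can look like searching too, so call those hours putative foraging.

Do your conclusions survive? Then two states will do. If they shift, look at the map. Where you can't recognise the swapped stretches as search, give both budgets. Where they are slow and winding, take three states and list focused and broad hours separately.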